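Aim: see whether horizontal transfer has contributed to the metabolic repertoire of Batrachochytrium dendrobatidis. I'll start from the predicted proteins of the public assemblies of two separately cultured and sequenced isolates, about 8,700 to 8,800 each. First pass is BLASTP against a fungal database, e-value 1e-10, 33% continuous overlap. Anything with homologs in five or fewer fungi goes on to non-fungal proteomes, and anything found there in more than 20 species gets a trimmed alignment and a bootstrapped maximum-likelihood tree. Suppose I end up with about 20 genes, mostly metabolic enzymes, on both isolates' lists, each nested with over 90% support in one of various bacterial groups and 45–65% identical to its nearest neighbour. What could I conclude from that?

Detecting transfer from conflicting gene trees grew up largely around finished bacterial genomes. It relies on each sequence really belonging to the organism, and on enough relatives being sampled for absence to mean something. You have draft assemblies of an early-diverging fungus, so both assumptions deserve a look.

Bacterial DNA in an assembly would give you beautifully supported bacterial placements. To explain your list, though, the same contaminating genes would have to enter two separately cultured and sequenced isolates. A shared contaminant or symbiont would usually contribute many genes from one or a few lineages, including ribosomal and other housekeeping genes, and common laboratory contaminants would match database sequences closely. About 20 genes, mostly enzymes, scattered among bacterial groups at only 45–65% identity fit that explanation poorly. Looking for fungal neighbours on the scaffolds and ordinary read depth is a cheap confirmation for individual genes, but I wouldn't expect it to overturn the set.

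Sparse sampling of chytrid relatives means that rarity among fungi could also reflect an ancestral gene lost elsewhere. That would be a serious weakness if you stopped at BLAST. However, inherited genes should generally group with other eukaryotic copies or fall outside the bacterial groups, and mitochondrial ancestry should point mainly towards alphaproteobacteria. Provided your trees include the available eukaryotic homologs, strong nesting within several different bacterial groups is much more simply explained by transfer, even if one or two trees prove misleading.

You could conclude that horizontal transfer from bacteria has very likely contributed to this fungus's metabolic repertoire, with about 20 well-supported candidates, roughly 0.2% of its genes. The acquisitions predate the separation of the two isolates and could be much older than the species. Your strict filters will miss some transfers, and the nearest neighbours indicate broad donor groups rather than the actual donor species.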